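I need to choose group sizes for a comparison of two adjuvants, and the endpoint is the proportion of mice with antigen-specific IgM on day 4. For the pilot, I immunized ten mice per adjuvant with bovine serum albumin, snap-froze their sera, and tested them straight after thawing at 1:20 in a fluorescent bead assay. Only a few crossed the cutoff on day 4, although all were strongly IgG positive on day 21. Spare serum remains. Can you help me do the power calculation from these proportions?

Snap-frozen serum retains active complement, which can lower bead signals roughly two- to tenfold. Weak IgM can read negative while strong IgG stays positive, so your proportions may be too low to plan from. Further dilution is unlikely to rescue scarce IgM.

Remeasure first. Heat an aliquot of each serum once at 56°C for 30 minutes, then run it beside unheated serum from 1:20 to 1:160. Treat about 25 negative sera identically, and set each condition's IgM cutoff at their mean plus three standard deviations. Expect heated 1:20 to be a good candidate, but findings vary between labs, so adopt it only if weak positives separate better from negatives and antigen-free beads stay quiet.

Then recount the responders. For proportions p1 and p2, with 80% power at two-sided 5% significance, each group needs approximately 7.85 × [p1(1 − p1) + p2(1 − p2)] / (p1 − p2)² mice. Try a range of values because the pilot is small, and process the main experiment's sera the same way.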